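How far can the word "specific" travel?

PCR primers regarded as specific for the diatom genus Pseudo-nitzschia also amplify a diatom of another genus that is common in Arctic water. Its product is of a plausible size, so a polar survey that accepts every peak gains a false species.

Stains that identify ganglion and horizontal neurons in normal retina also label dividing cone precursors in retinal organoids lacking the tumour suppressor RB1. The neurons then seem to multiply even as their share shrinks.

In each case, new surroundings supply something that passes the old test under a false identity.

**Exercise**

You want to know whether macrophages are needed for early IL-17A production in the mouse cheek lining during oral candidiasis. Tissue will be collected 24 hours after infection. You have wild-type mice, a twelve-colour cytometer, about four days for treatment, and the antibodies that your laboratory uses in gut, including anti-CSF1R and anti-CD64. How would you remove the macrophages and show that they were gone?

**Solution**

Both antibodies earned their reputations elsewhere. The cheek is their Arctic water or mutant retina, and dendritic cells could be the unintended diatom or cone precursor. If those cells vanished, macrophages would get the credit for their work. Here the error would affect the animal itself, so discarding wrong signals afterwards could not repair it.

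There is a nearby warning. In the infected tongue, four days of CSF1R blockade largely removes Langerin⁺ dendritic cells, which are CD64-high, while Langerin⁻ macrophage-like cells remain at about control numbers. The reason is unknown, and for cheek this is only a suspicion.

Settle it with a pilot comparing anti-CSF1R and isotype, with and without infection. Include trypsin in the digest to release epithelial cells. Count CD11c⁺MHCII⁺ cells with beads, classify them by Langerin and CD11b instead of CD64, and separate incoming monocytes with Ly6C and CCR2. Adopt the antibody as a macrophage-depleting tool only if macrophage-like cells fall and dendritic cells persist.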